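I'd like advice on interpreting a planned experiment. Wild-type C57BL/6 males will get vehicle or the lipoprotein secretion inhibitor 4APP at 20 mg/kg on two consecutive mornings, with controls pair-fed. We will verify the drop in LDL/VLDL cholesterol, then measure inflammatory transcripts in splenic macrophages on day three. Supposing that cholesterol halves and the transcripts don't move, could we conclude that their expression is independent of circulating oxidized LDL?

Most readers would ask whether treated mice eat less, but your pair-feeding answers that. The weaker link is inferring the loss of a subspecies from the loss of its parent pool. Whenever the survivors in a shrinking pool become richer in the active form, exposure declines less than the bulk measurement suggests, or not at all.

Your cholesterol assay follows the parent pool, whereas your hypothesis has macrophages responding to oxidized LDL (oxLDL). With this dosing, expect half as much LDL carrying nearly twice the oxidation per unit. The reason isn't established and the evidence is narrow, but it points to similar oxLDL in both groups. Flat transcripts would then be expected even if they depended entirely on oxLDL.

You therefore couldn't claim independence on a cholesterol result. You need to show less oxLDL per mL of plasma. Protect samples at once with EDTA and antioxidants, and compare equal volumes in an E06 immunoassay for oxidized phospholipids. If there is no fall beyond assay and vehicle variation, tackle oxidation as well. Mice lacking the oxidase Nox2 start with reduced oxLDL, and in them 4APP does lower oxLDL-dependent serum activity. Compare drug with vehicle within each genotype, since Nox2 loss has its own effects on macrophages.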